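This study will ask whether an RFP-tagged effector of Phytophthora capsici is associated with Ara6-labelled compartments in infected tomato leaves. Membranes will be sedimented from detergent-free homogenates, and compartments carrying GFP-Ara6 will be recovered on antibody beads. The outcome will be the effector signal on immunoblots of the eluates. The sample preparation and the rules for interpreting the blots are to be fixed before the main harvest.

The input fraction will be selected from pilot pull-downs. In Nicotiana benthamiana, the P. infestans effectors Pi04314 and Avrblb1 co-purify with Ara6 chiefly from a 30,000 × g pellet, and only weakly from the following 100,000 × g pellet. Tomato and P. capsici need not follow that pattern, so both will be tested.

One filtered homogenate will be cleared at 1,000 × g for 10 min and 16,000 × g for 40 min. We will pellet for 1 h at 30,000 × g, spin the supernatant for 1 h at 100,000 × g, and immunopurify the pellets separately. Eluates representing equal leaf mass will share a gel and be probed for effector, Ara6 and the endoplasmic reticulum marker BiP. An extracellular RFP fusion will be processed identically and must be absent after capture.

Crude signals will play no part in selection, since a pellet can contain both proteins and still give little co-purification. The main harvest will use the fraction whose eluate has more effector with no detectable BiP, and a near tie will mean carrying both forward.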